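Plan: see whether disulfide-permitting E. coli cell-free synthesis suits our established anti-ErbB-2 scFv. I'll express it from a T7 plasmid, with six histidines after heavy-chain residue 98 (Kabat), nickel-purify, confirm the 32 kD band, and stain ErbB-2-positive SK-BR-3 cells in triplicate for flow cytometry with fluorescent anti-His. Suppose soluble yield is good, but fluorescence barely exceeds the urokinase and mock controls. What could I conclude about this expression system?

Kabat heavy-chain residue 98 lies within CDR-H3 (residues 95–102), usually at the centre of the antigen-binding site. Could the fragment tolerate a tag there? A terminal His tag is generally harmless, but six extra residues in this loop change its length and shape just where antigen contacts are likely. Binding will probably be badly weakened or lost, however the protein is made. Any fragment that does bind may also bury its tag against ErbB-2, hiding it from the anti-His.

I could conclude only that the system makes soluble, purifiable protein of the expected size. Near-background staining is what I would expect from this construct even with correct disulfides, so it cannot tell me whether the system folds the scFv properly.

I'll restore CDR-H3, move the tag to the C-terminus after a short linker, and repeat the staining alongside the same construct made by our established route, at matched concentrations. Similar binding curves would show that the system suits this scFv. If only the cell-free material fails, I'll then investigate redox conditions and folding.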